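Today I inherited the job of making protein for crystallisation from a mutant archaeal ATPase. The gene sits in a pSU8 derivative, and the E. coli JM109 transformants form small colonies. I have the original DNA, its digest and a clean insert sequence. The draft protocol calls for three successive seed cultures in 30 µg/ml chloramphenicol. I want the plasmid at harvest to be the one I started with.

Those small colonies suggest a burden, which makes me wary of the seed cultures. In this vector, 30 µg/ml could enrich cells in which host IS10 has jumped in just before cat, probably boosting resistance. JM109 may carry the element. Rereading the ATPase sequence would falsely reassure me, because only the backbone changes, gaining 1.3 kb.

My main change will be to retransform on about 10 µg/ml and stay there through harvest. I will test plasmid-free cells alongside and raise the dose only enough to stop them. I will also cut back to one seed culture.

At seed and harvest, I will digest minipreps beside the original DNA, releasing the insert with enzymes that have no site in IS10. If a heavier backbone appears, even alongside the normal one, I will amplify the cat promoter region and sequence for IS10 and its 9 bp target duplication. A positive result means restarting from a clean clone.

Support for this dose comes from few constructs, so my own digests must decide. I will watch for insert deletions too.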